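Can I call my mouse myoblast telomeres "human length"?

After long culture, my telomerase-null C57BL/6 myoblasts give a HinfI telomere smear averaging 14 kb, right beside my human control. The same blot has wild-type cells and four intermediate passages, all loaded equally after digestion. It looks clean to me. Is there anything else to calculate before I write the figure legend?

**Best answer:** Yes, calculate the repeat length. HinfI sites are scarce in mouse subtelomeres, so something like 10 of your 14 kb isn't telomere. Your human control carries far less extra DNA and probably has much longer repeats.

Plot each mouse lane's mean fragment length against its total background-subtracted probe signal. Check that the points form a line, then extend it to zero signal. That intercept estimates the subtelomeric portion. Subtract it in the figure itself, and correct the control with its own offset. If your remainder is comparable to the intercept's uncertainty, sequence the telomeres instead.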